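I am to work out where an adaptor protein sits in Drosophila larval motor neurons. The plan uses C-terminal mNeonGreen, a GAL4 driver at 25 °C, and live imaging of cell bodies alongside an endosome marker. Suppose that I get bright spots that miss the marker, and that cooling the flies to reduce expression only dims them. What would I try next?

Both conditions would use the same appendage, so I would never have seen the adaptor free of its influence. Tags can make or break contacts. Two bacterial shell proteins seem to associate only weakly when tagged at the same end, for unclear reasons, and moving one tag helps.

I am tempted to move mine. But if the fluorophore itself clusters, it could do so at either end, and I would take the agreement as proof of a new compartment.

In C. elegans neuronal cell bodies, mNeonGreen does form largely immobile foci unaided, even weakly at single copy, although it is monomeric in vitro. Monomeric EYFP stays diffuse there. For flies this is only a suspicion, so I will test it. I will express mNeonGreen alone with the same driver, level and larval stage, and rebuild the adaptor with EYFP(A206K) at similar expression. I won't use mCherry, which also aggregates. If the spots appear with the bare tag and disappear after the swap, I will blame the tag.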